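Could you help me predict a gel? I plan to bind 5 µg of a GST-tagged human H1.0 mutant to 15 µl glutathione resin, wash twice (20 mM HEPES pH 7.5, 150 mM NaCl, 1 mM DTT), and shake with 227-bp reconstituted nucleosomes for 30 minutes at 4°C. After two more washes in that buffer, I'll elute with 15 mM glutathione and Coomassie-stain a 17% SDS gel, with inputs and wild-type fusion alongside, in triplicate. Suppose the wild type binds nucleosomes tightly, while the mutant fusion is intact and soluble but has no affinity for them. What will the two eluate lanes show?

Glutathione resin holds the fusion through its GST tag, and free glutathione releases it by competing for the same site, bringing along whatever is bound to H1.0. SDS then takes the nucleosomes apart. Coomassie stains their proteins but not their DNA, so the evidence of binding is the appearance of core histones beneath the bait.

Could nucleosomes stick to the resin itself and turn up in both eluates? To mislead you, they would have to remain through two washes and then come off in glutathione in amounts approaching the specific signal. That is unlikely here. Agarose binds intact nucleosomes poorly at 150 mM NaCl, the bed is only 15 µl, and gentle competitive elution tends to leave adsorbed material on the beads. Your 5 µg of fusion is roughly 100 pmol, enough to capture several micrograms of core histones if the nucleosomes are in good supply, so a little carryover would be faint by comparison. Both samples also share the same resin, which means it could not create a difference between them.

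**The wild-type eluate** should show a strong fusion band near 50 kDa. Its calculated mass is about 47 kDa, but the very basic H1.0 portion tends to slow migration. Below it will be the four core histones, at roughly 11 to 17 kDa and in about the same proportions as in the nucleosome input. H3 runs highest, H2A and H2B run close together just beneath it, and H4 runs lowest.

**The mutant eluate** should show a fusion band of similar intensity at about the same position, because its GST tag binds and elutes normally. The core histone region will be empty or contain only faint traces, since those nucleosomes will have left in the unbound fraction and washes.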